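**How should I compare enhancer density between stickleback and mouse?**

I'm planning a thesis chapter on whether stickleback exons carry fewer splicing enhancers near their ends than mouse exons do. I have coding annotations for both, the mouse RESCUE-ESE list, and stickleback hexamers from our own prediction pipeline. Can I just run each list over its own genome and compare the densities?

**Best answer**

First test whether your stickleback list fits stickleback exons. A species' predicted enhancers can favour amino acids that are avoided near its own boundaries, and scanning with them might weaken or reverse the enrichment you want to compare. Whether this affects your fish or pipeline is unknown, so check it as follows.

1. Separate the hexamers shared with mouse from the stickleback-specific ones, and count A and C in each subset and in the exons. This locates any unusual subset, such as a C-rich, A-poor one.
2. Trim internal exons to whole codons and cut them in half, so that no codon is counted twice.
3. Split leucine, arginine and serine into their twofold and fourfold codon blocks, making 23 amino acid groups.
4. For each exon end, calculate Spearman's correlation between each group's proportional usage and distance, over codons 2 to 34. A negative trend means preference near the boundary.
5. Count each group's codons in all frames of your hexamers. Repeat for many equally sized random sets drawn at genomic codon frequencies, and calculate (observed − expected) / standard deviation.
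6. Rank-correlate these scores with the trends. For scale, the mouse list gives around −0.5 against mouse trends.

If your correlation is clearly negative, keep the list. If it is positive or near zero, or you cannot run the check, scan with both your list and a common set. If there are no boundary trends, the check tells you nothing.

The human list or the shared motifs are the first common sets to try, provided stickleback trends resemble mammalian ones. Keep your own list alongside, since discarding it could conceal a true difference, and a set picked for agreement will show boundary enrichment partly by construction.

Finally, calculate matches per hexamer window in flanks and cores. If the stickleback–mouse difference changes with the list, present both results and describe it as unresolved.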